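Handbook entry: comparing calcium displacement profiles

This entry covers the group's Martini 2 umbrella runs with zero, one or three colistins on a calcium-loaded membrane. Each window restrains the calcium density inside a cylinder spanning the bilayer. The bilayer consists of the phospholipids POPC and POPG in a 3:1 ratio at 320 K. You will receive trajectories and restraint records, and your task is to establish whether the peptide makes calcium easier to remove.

The standard comparison of converged profiles can mislead with Martini 2 lipopolysaccharide, whose sugars, ions and water can freeze upon calcium depletion, especially with colistin. This fluid phospholipid bilayer contains no lipopolysaccharide, so follow the standard procedure.

1. Confirm that neighboring histograms overlap, because gaps make the reconstruction unreliable.
2. Discard equilibration and compare successive time blocks, because drift signals incomplete sampling.
3. Build profiles by weighted histogram analysis with bootstrap errors, so that differences can be judged against noise.
4. Compare the loadings directly, since a gentler rise toward low calcium density means easier removal.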